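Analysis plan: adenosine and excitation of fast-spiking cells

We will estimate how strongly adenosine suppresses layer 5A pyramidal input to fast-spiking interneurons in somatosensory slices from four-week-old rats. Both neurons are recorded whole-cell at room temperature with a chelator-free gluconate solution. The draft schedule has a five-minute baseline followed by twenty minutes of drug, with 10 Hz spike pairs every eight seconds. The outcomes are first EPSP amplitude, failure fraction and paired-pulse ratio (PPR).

A simple before-and-after comparison would underestimate inhibition and could miss it entirely. Presynaptic dialysis alone appears to increase release at this connection, almost doubling EPSPs within half an hour. A drug that halved transmission could therefore look inactive. We will revise the schedule as follows.

1. We will log both break-ins and begin the baseline 30 minutes after entering the pyramidal cell. Adenosine will follow only after 50–100 flat sweeps. An access resistance change above 15% will exclude a recording.

2. Untreated pairs will run for 50 minutes, with amplitudes averaged in five-sweep bins and normalised to the final ten minutes. Growth with fewer failures and lower PPR (mean EPSP2 divided by mean EPSP1) will suggest rising release. Layer 2/3 pairs cannot serve as controls because they remain stable.

3. Because the presynaptic attribution rests on few experiments, we will replace one partner after at least 45 minutes, testing each direction separately. The replacement that restarts growth will identify the likely source.

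4. We will present early and plateau values separately and compare treated with untreated pairs at matched dialysis times.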